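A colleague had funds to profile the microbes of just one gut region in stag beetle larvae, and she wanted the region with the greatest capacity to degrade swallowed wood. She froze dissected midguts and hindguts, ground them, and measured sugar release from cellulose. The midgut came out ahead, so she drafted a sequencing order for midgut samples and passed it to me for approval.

Hold the order until you have assayed each region's contents apart from its wall. Midgut tissue can hold most of that region's cellulase, probably out of the wood's reach, so grinding whole segments may pick the wrong winner. Open fresh segments and the peritrophic membrane in cold buffer, rinse without scraping, and disrupt contents and walls separately. Include enzyme extracted from the wood particles, sum the hindgut compartments, and choose by luminal activity per gram of larva. The split is known for few species, so yours needs measuring.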